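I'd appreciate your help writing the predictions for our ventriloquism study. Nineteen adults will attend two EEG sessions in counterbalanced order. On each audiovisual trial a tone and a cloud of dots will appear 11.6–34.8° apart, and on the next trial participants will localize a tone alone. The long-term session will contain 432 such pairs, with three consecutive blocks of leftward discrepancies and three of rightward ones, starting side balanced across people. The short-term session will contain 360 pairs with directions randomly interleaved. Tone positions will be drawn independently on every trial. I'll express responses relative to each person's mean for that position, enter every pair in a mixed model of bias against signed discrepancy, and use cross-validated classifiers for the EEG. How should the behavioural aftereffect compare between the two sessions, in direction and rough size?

Let's put two processes on the board. Each audiovisual trial nudges the next sound judgement toward where the dots were, and repeated discrepancies in one direction build a more persistent shift. With random interleaving, the persistent contributions largely cancel, leaving the immediate nudge. With consistent directions, we get both.

We might worry that including early trials dilutes the cumulative effect, so let's compare timescales. We have 432 pairs, giving 216 consecutive pairs per direction. Recalibration typically develops over roughly tens of exposures. With a time constant of 20 pairs, the average over 216 reaches about 90% of the plateau, and with 50 it reaches about 77%. The reversal costs more because the earlier shift must be undone, but we still keep roughly 65–85% of the cumulative component across the session. Build-up would have to take many hundreds of pairs to hide it, and even then we would retain the immediate effect.

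Could subtracting each person's mean remove the shift? It would if we centred within each direction. Here the mean covers equal leftward and rightward exposure, so subtraction removes a common offset and preserves their difference. Independent tone positions also keep a pull toward the previous tone from systematically favouring either session.

We should therefore predict a bias toward the preceding visual stimulus in both sessions, with a steeper positive slope in the long-term session. As rough estimates, we might expect 3–6% of the discrepancy in the short-term session and 8–15% in the long-term one. For a typical 23° discrepancy, that is about 1° against 2–3°, or a two- to threefold difference, with the ordering more certain than the ratio. The shift may grow less than proportionally at the widest separations. We can keep every pair and test the prediction through the session-by-discrepancy interaction.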